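Fewer cells beneath a porous membrane might be read as proof that a drug slows migration. In a long assay, however, cells can cross and then fall into the dish. A drug that weakens their grip lowers the count without reducing crossing. In general, measuring only what stays put confuses abundance with retention.

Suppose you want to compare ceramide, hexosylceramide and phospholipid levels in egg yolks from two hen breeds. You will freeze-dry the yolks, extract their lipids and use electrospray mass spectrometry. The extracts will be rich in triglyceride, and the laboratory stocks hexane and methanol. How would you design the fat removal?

A two-solvent cleanup also keeps one fraction, so the components held least firmly there will be underrepresented.

| Migration assay | Lipid cleanup |
|---|---|
| Membrane underside | Methanol layer |
| Dish below | Hexane layer |
| Loosely attached cells | Ceramides |
| Drug that weakens grip | Water in the methanol |

You should therefore suspect that yolk ceramides will read low beside the phospholipids.

The amounts have to be learned. For mouse pancreas, partitioned once with two volumes of hexane, ceramide signal drops about a quarter at 2% water and more than half at 5%, relative to anhydrous methanol. The loss has no evident relation to chain length. Just 2% removes most triglycerides and cholesteryl esters while keeping phospholipids and hexosylceramides.

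Start there, with class-matched standards added before extraction. Because yolk is much fattier, test each breed's pooled extract at 0%, 2% and 5% water. Measure the amounts in methanol, M, and hexane, H, and calculate M/(M + H) for each class. Adopt the driest mixture that leaves acceptable triglyceride carryover.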